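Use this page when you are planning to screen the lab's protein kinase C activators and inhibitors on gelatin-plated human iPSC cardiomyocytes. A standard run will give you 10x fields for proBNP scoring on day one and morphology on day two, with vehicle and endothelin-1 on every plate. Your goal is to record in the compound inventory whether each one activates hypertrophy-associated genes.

1. Leave imaging negatives marked as pending. Our readouts can miss roughly two- to fivefold transcript increases even when endothelin-1 passes.
2. Treat about 500,000 cells per well in 12-well plates for 24 hours, including both controls. Smaller formats are unproven.
3. Run qPCR for NPPA and NPPB against ACTB and 18S, because some compounds raise only one.
4. Repeat across independent differentiations to capture their variation.
5. Enter "inactive" only when both upper confidence limits, relative to vehicle, fall below our unvalidated starting cutoff of 1.5-fold. Otherwise, keep the compound under consideration.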